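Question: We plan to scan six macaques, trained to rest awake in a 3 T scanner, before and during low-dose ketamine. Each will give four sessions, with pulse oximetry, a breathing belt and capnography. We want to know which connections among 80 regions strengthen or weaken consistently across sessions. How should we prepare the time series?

Best answer: Whatever you choose will be applied to every session, so consistency won't test the choice. A method's own bias repeats faithfully and never enters the scatter. Chemists meet this when classifying excited molecular rings by calculated magnetic response: a calculation can pass its internal diagnostic, yet another method labels the ring differently, for reasons not established.

Your untested choice would be denoising. In humans given ketamine, physiological or tissue regression can yield mostly stronger connections, whereas removing noise found by independent component analysis (ICA) yields mostly weaker ones. Drug-related artefacts probably escape even good recordings. In macaques this is only a suspicion, but you could report strengthening that belongs to the pipeline.

To find out, run spatial ICA per run, checking labels by hand in both drug states. Compare tissue, physiological, ICA, and combined ICA and physiological models, all with motion terms. Then add phase-randomised ICA and physiological regressors to the tissue model. If regressor count doesn't explain a reversal, this control should keep the tissue model's direction.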